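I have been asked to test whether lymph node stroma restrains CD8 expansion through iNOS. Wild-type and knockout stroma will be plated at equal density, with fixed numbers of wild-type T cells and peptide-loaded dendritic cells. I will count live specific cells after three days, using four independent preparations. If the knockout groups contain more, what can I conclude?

I would be attributing a count to one lost function, and removals often have side effects that feed the same measurement. Scrambling a simulated neural network's connections erases learning but probably destabilises activity too, exaggerating the value of learned wiring. For iNOS, irradiated knockout hosts can lose lymphocyte trapping, so that fewer arrivals pass for less division.

That error needs cells to arrive from a circulation. Mine are pipetted into closed wells in equal numbers, so recruitment cannot differ.

I will compare log counts across the preparations as usual. Higher numbers with knockout stroma would support the conclusion that stromal iNOS limits net expansion in culture, and I will report the effect's size as a culture measurement.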